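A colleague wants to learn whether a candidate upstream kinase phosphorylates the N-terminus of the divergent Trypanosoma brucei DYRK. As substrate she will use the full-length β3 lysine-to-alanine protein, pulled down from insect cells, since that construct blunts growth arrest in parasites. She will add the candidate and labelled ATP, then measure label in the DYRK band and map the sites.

Label in a band does not identify the enzyme that put it there, and this substrate preparation brings activity of its own. On a generic substrate, the lysine mutant of this DYRK delivers roughly half the wild-type signal. She could therefore credit the candidate with phosphate it never transferred. The growth phenotype does not exclude this, because dominance does not track activity: some inactive mutants show it and several nearly inactive ones do not.

I recommend first assaying the DYRK preparations without the candidate. She should compare fresh lysine, catalytic-aspartate and activation-loop mutants with wild type and a mock pull-down on a generic substrate. Protein levels should agree by blot, incorporation should be linear with time, and ATP should match the main experiment. Several point mutants of this kinase fall to about a tenth of normal or below, so a suitable one is a realistic prospect. If none drops, she should clean up the pull-down.

Site mapping should proceed on a well-expressed mutant that reads near mock, incubated both with and without the upstream kinase.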